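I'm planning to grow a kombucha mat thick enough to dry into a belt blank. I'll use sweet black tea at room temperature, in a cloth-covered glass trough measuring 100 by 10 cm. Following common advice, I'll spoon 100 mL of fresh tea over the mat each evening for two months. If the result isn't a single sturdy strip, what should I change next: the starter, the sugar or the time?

Best answer: All three leave you ladling liquid onto a raft. A living film that thickens at the air can keep thickening only while it stays on top. When it is swamped, its makers start another, with liquid lying between the two.

Your evening dose adds 1 mm. In pure cultures of Komagataeibacter xylinus, the sort of bacterium that makes kombucha cellulose, that is enough to give a heap of unjoined sheets. I suspect that yours could do likewise and make a good starter look bad, although gas from the yeast may also lift or separate layers.

I'd try giving the first mat something fixed to grow into. Wire woven stainless steel mesh firmly to the rim, level with the starting surface, and wait for the mat to form in it before feeding. For the pure culture, holes near 1 mm work best: roughly 0.2 mm doesn't catch hold, and 2 mm tears away more at peeling.

Since tea may behave differently, test this in jars first, with 1 mm mesh, a finer one, a coarser one and none. Give each 1 mL daily per 10 cm² of surface. Cut through the mats after three weeks, and fit the trough with whichever mesh gives bonded layers and peels cleanly.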